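Copper's job in sediment analysis is to remove interfering sulfur. Fine powder also destroys some pesticides, so chemists expect losses from coarse granules too. Yet well-rinsed granules largely spare those pesticides in solvent, probably because they expose less surface.

Marble burying, used to screen anxiety drugs, errs the other way. Baselines from ordinary mice promise plenty of burying, but mothers with their pups bury almost nothing. Either way, the prediction leans toward the cases it came from.

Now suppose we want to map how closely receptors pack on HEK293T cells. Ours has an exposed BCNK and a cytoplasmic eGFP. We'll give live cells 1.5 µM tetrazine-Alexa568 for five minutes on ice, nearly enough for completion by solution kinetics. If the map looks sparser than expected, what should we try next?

Our expectation comes from dissolved reactants, our equivalent of powder or ordinary mice. If cells react more slowly, unlabeled receptors will pass for empty membrane.

You can swap coppers or move the pups, but we need our cells, and pushing the reaction helps little. Labeling can jump for one or two minutes, then inch upward, reaching about 20% here. Heat and time add little, and dye above 1.6 µM can harm cells.

Not every lab finds this, so measure next. Calibrate the brightness of eGFP and of BCNK-reacted dye, convert membrane signals into molecules, and divide the eGFP number by 0.8 for dark copies. Get the labeled fraction from their ratio before interpreting any gaps.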